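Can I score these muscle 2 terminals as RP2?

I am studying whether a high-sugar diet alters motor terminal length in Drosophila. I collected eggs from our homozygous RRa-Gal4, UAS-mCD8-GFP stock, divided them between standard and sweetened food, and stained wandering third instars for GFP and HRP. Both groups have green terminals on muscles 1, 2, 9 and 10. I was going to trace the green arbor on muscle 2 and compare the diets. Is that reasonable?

Yes, score them as RP2 and compare the diets as planned.

The time to worry with RRa-Gal4 is after an outcross. Third instars with only one driver-GFP chromosome tend to show just aCC, leaving RP2 dark. Your eggs came directly from the homozygous stock, so both groups have two copies, and the four labeled muscles are what you would expect from aCC plus RP2. Reports on this driver vary between labs, so confirm the identity in a few nerve cords from each diet by finding RP2 posterior to aCC.

Then trace the GFP-positive arbor on muscle 2 in the same segments of every animal, blind to diet. Leave out branches that show only HRP, because other neurons also innervate that muscle. Measure muscle area as well, since high sugar can reduce larval growth, and match animals by stage, since it can also delay development. Average within larvae and include several vials per diet, accounting for vial in the analysis. The larvae on standard food are the appropriate control.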